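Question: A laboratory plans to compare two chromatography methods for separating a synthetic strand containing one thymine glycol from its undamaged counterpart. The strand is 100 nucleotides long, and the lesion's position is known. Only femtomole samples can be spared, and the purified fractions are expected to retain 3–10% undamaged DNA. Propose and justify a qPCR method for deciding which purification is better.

Model answer: The task is to count a rare species by suppressing an abundant, nearly identical one. Even slight escape from suppression matters in such cases, because it is multiplied by the larger population.

Here the abundant species is the damaged strand. If a primer ends several bases early, Taq passes through the lesion often enough to imitate about 6% undamaged DNA. Fractions truly containing 3% and 10% would read near 9% and 15%, making both methods look worse and more alike.

The test primer should instead overlap the thymine glycol and terminate one nucleotide beyond it, with a penultimate A opposite the lesion. This placement yields about five to six cycles of discrimination, bringing background down to as little as 2%. The lesion may distort the terminal pair, although that is unproven. Non-proofreading Taq is required, since proofreading enzymes preserve only about one cycle.

Because the best position may depend on sequence, ends from −1 to +2 should be screened on pure standards. Template should be titrated between 1 attomole and 1 femtomole, and normalised to a lesion-free amplicon on the same strand. Known 3% and 10% mixtures must be distinguishable before the background-corrected fractions are ranked.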